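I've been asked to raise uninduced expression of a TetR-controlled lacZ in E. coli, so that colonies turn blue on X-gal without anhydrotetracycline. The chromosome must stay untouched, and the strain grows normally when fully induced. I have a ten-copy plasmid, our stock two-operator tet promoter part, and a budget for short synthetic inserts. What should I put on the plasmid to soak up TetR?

Toxicity from extra enzyme needn't detain me, since full induction is tolerated. The real choice is whether to copy a binding site together with its usual surroundings. It's tempting to assume that a protein binds best where it normally works, but a promoter also recruits polymerase, even without a gene. Initiation might then compete with binding, although that hasn't been proved.

Repeating our stock part would capture less TetR per operator than I could achieve. I might get pale colonies and give up on decoys, or spend the budget on needlessly long repeats.

Operators stripped of promoter context are the stronger TetR sink at a given count, and the extra leak is just what I want. I'll order bare operators with varied 10–30 bp spacers, leave out sigma factor binding elements, and put a terminator after them. As the number needed depends on TetR abundance, I'll assemble 10, 20, 40 and 80 sites, plate them beside the empty backbone without inducer, and keep the shortest array that gives reliably blue colonies.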